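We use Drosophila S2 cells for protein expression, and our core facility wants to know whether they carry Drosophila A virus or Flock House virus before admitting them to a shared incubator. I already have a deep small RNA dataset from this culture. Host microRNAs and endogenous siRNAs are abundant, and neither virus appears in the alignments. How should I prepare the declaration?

The usual first move would be to attach the alignment report and declare both viruses absent. However, that report describes only what the cells turned into small RNAs. Mosquito cultures can harbour densovirus with no such trace, despite strong signals in other infected stocks of the same line. That evidence is limited and gives no miss rate for fly cells, so check your culture itself.

Extract total RNA from the flask you intend to move, make random-primed cDNA, and run RT-PCR with two primer pairs per virus. Use RpL32 as the host control, and add positive controls and water blanks. Compare untreated material with DNase and RNase digests, and include reactions lacking reverse transcriptase. Both targets are RNA viruses, so their signal should survive DNase and require reverse transcription. Signal persisting after RNase suggests virus-derived DNA. Resolve any disagreement between primer pairs by testing another region.

Tell the facility that the status is undetermined meanwhile. Base the final declaration on these reactions, with a confirmed positive taking precedence over the empty alignments.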